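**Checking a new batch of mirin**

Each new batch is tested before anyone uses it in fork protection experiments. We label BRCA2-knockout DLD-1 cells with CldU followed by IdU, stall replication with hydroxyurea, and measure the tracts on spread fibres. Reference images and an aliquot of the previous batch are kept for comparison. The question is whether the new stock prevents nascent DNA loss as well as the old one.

1. Use direct spreading. An S1 nuclease digestion is needed when degradation may leave one labelled strand standing, as appears to happen with RAD52 inhibition, because that strand keeps the tract looking full length. Our test cells lack BRCA2 and lose both nascent strands, so their degradation is visible without digestion.
2. Label four cultures with each analogue for 30 minutes. Identical pulses give them comparable starting lengths.
3. Harvest one immediately. It shows how long tracts are before stalling.
4. Give the others 2 mM hydroxyurea for four hours, with vehicle, 50 µM old mirin or 50 µM new mirin. Running the batches together keeps daily variation out of the comparison.
5. Lyse, spread and stain as usual, then measure IdU in dual-labelled fibres on coded slides. Requiring both labels selects forks that were active during both pulses.
6. Accept the batch if the vehicle tracts shorten and both stocks restore length similarly. If the vehicle tracts stay long, check the hydroxyurea and the identity of the cells, since there is no degradation to rescue.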